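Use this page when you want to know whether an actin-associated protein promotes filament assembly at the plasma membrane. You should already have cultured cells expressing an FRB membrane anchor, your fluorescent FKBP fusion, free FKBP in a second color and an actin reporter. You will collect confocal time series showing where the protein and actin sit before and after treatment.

1. Pilot rapamycin by itself. If both FKBP proteins move, no release step is needed, and if neither moves, check the drug and anchor. If only free FKBP moves, proceed, because a fusion trapped on actin can falsely appear inactive.
2. Take baseline images of fresh cells, then combine 1 µM rapamycin with 500 nM latrunculin A. This is the essential step, since depolymerization lets the protein reach the anchor.
3. Capture at least one frame a minute for about 15–20 minutes. Look for membrane recruitment and micron-sized actin nodes, which may last only minutes.
4. When both appear, give three washes within about three minutes, using warm, latrunculin-free medium with 1 µM rapamycin. Leave cells in it to maintain capture during recovery.
5. Restart imaging without delay and continue for tens of minutes, as regrowth starts quickly.
6. Compare edge and central actin against a pulse and washout lacking rapamycin, which shows ordinary recovery.

These settings derive from one overexpressed formin, so let your images guide adjustments. Latrunculin is unlikely to free proteins tethered to other structures.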